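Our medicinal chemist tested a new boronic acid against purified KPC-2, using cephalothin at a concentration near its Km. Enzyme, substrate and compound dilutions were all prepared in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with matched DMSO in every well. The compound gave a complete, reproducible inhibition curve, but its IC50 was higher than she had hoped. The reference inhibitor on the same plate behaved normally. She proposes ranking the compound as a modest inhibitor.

A hasty IC50 for KPC-2 can understate potency severalfold if it comes from the customary 50 mM phosphate. That ion competes for the active site with a Ki of roughly 7 mM, so inhibitors look weaker while their curves keep a normal shape. In that situation, the assay should be repeated in dilute HEPES with salt before a disappointing number is accepted.

Her assay already meets that standard. Every solution was made in 10 mM HEPES and NaCl, with no source of phosphate, and HEPES binds this enzyme too weakly to matter much at that concentration. Buffer competition does not explain the result, and testing more buffers would only delay the project.

I agree with her ranking. She should normalize the rates to the DMSO control, fit the usual four-parameter dose-response curve and report the IC50 with its confidence interval. The record should include the cephalothin concentration, incubation time and buffer composition. The compound can then be compared directly with the others measured under that protocol.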